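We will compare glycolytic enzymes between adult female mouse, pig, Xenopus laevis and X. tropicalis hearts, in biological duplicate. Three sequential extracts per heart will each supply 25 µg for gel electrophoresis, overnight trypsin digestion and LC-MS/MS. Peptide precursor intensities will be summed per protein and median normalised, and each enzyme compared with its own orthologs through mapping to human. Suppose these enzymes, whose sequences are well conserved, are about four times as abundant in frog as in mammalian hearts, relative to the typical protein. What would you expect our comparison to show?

A wrong answer with well-matched duplicates would require a bias that repeats within each species. Protein length is one candidate, because summed intensity tends to rise with the number of peptides. However, each enzyme is compared with its own orthologs, and conserved glycolytic enzymes usually differ in length by only a few percent. Creating or erasing a fourfold difference would need a severalfold change in peptide yield. Substitutions will alter the cleavage or ionisation of some peptides, but across many peptides and several enzymes these effects should mostly produce scatter.

Ortholog mapping is a second candidate. X. laevis often retains two copies of a gene, and dividing signal between them and then averaging could lower an enzyme's value by up to about twofold, partly offset by the same effect on the median. This would weaken the difference in that frog without reversing it. Summing the copies avoids the loss, and X. tropicalis, being diploid, provides a check.

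The third candidate is the reference itself. Loading 25 µg from each extract weights the fractions equally regardless of their yields, and the median depends on which proteins are detected. Duplicates would reveal neither effect. Yet all hearts are processed alike, and these soluble enzymes should partition similarly in each species. Differences in fraction yield or detection depth could plausibly shift the ratios by tens of percent, as a rough estimate, but a fourfold shift against both frogs is unlikely.

The comparison should therefore show glycolytic enzymes consistently higher in both frogs than in mouse and pig, by roughly fourfold, or about two log2 units. Individual enzymes will scatter around that value, and X. laevis may read somewhat lower where duplicate copies are averaged. The result would reflect real abundance relative to the typical heart protein, without itself measuring glycolytic flux.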